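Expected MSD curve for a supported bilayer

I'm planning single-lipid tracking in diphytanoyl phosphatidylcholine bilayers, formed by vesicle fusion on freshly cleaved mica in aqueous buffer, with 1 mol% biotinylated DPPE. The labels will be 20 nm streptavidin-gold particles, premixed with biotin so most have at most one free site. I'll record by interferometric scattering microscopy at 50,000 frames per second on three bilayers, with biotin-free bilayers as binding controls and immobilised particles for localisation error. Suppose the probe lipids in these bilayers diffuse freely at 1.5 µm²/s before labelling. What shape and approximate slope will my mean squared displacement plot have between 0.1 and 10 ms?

Let's start with the load, since the gold outweighs its lipid tens of thousands of times. Its momentum relaxes in well under a nanosecond, so mass is irrelevant at our timescales and only drag counts. A coated 20 nm particle diffuses in water at roughly 15–20 µm²/s, against the lipid's 1.5. Adding their friction slows the lipid by roughly 10%, perhaps 20% allowing for the nearby surface. The membrane still sets the pace, and constant extra drag doesn't bend the plot.

Could we get trapping through crosslinking or the support? Biotin premixing makes multiple attachments uncommon. Our labelled lipids sit in the upper leaflet of a uniform fluid bilayer on atomically flat mica, and free diffusion on that support is already our premise. An occasional stuck particle should be easy to recognise.

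Then we have measurement error. At 0.1 ms, the expected displacement squared is about 600 nm². An illustrative 3 nm error per axis adds 36 nm², while motion blur over a 20 µs frame subtracts at most about 40 nm². Tether wobble largely averages out within a frame. These effects shift the intercept slightly and leave the slope alone.

We therefore expect a straight line, MSD ≈ 4Dt, with a slope near 6 µm²/s, probably 5–6 with the label attached. It will run from roughly 0.0005–0.0006 µm² at 0.1 ms to 0.05–0.06 µm² at 10 ms, with a log–log slope close to one.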